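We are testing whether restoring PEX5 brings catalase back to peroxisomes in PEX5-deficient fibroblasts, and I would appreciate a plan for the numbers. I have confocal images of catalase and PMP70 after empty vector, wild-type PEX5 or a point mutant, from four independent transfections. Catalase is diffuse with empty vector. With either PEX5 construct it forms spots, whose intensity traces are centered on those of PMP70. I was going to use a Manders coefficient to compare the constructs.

An overlap score counts only the signal that falls on the organelle's own pixels. It therefore fails when a protein is delivered on vesicles that remain next to the target, and such cases call for a measure of proximity. Catalase is imported from the cytosol into the peroxisome itself, and your traces are centered on PMP70 with both constructs. Your Manders coefficient suits these images.

1. Outline each transfected cell, and subtract background taken from an empty part of the field.
2. Segment PMP70 using the same thresholding rule for every group, and confirm by eye that the masks follow the spots.
3. Divide the catalase intensity summed inside the mask by that summed over the whole cell.
4. Record the fraction of cell area covered by the mask, since a larger mask captures more diffuse catalase.
5. Obtain one mean per construct per transfection, and compare constructs with transfection as the matched replicate.

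The empty vector supplies your baseline. With comparable mask coverage, a rise above it indicates restored peroxisomal localization.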